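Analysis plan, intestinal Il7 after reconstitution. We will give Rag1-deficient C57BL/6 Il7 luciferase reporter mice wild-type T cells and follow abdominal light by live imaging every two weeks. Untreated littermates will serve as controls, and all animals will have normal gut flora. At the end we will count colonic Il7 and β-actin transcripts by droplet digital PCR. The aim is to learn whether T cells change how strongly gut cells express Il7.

Neither readout will be interpreted as expression per cell. In these hosts, transfer thins the colon wall and lowers intestinal light, while colonic Il7/β-actin rises modestly. Light is a total, and digital counts divided by β-actin are still a ratio, so either could give the wrong direction for individual cells. Results differ between labs, and the divergence is not established within the same animals at one time, so we will check for it.

1. Recipients will get 5×10^6 T cells, CD4+ and CD8+ combined. The main comparison with littermates will be at week ten.
2. On that day we will image every excised colon under identical settings, then take matching segments for RNA and histology. This pairing matters most, and earlier live images will not replace it.
3. We will measure Il7 against β-actin and two other validated references. If only the β-actin ratio rises, we will drop that reference.
4. For each mouse, we will measure wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts. This is a workable description of the epithelium, though it is not shown to beat alternatives and does not count IL-7 producers.
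5. We will compare the directions of light and mRNA. If they diverge, neither will stand in for the other. If they agree, we will say so without inferring expression per cell. Differences within mouse-to-mouse scatter will be called inconclusive.

This comparison cannot tell higher expression per cell from an altered cell mixture. For that question, we will first try measuring nascent Il7 RNA in matched, sorted producers, and dividing the fold change in light by the fold change in producer number. Neither approach is validated for this use.

Whatever the outcome, we will report light and relative mRNA as separate endpoints, with the epithelial measurements beside them.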